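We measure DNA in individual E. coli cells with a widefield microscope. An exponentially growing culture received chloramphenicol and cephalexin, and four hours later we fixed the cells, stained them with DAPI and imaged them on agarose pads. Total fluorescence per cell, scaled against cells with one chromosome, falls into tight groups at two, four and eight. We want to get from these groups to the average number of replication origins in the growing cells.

Start with a cell holding k origins when the drugs arrive. If every fork finishes, no origin fires again and the cell never divides, it ends with k chromosomes.

Now let initiation continue briefly. A cell about to initiate fires its origins and ends with 2k chromosomes. If a fraction p of all origins fires late, the population means obey:

final chromosomes = initial origins × (1 + p).

Since p cannot be negative, the final count is an upper bound. Doubling a power of two gives another power of two, so tight groups cannot show that p is zero. Waiting longer cannot undo the extra rounds either.

The drug affects p. Chloramphenicol stops translation almost immediately, but permits initiation for longer than rifampicin does, possibly because continuing transcription helps origins fire. Its count may be roughly a quarter too high, whichever instrument reads the DNA. The procedure must therefore keep p small.

1. Give a fresh exponential culture rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together.
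2. Incubate for about four hours, sampling until the fluorescence distribution stops changing.
3. Confirm completion by discrete groups and, if uncertain, a qPCR origin-to-terminus ratio near one.
4. Find the fraction f(n) of cells with n chromosomes, and calculate mean origins as Σ n·f(n).
5. Treat a parallel portion with chloramphenicol (200 µg/ml) and cephalexin. Dividing its mean by the rifampicin mean and subtracting one estimates your excess. This check matters because laboratories report mixed results, and a quarter is no universal correction.

Rifampicin itself has not been shown to make p zero. It can also fail when the initiator DnaA is hyperactive or strongly overproduced, and such distributions should not be read as origin counts.

Meanwhile, label your existing result as chromosomes per cell after chloramphenicol runout. It bounds origins from above, provided division stopped and replication finished.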